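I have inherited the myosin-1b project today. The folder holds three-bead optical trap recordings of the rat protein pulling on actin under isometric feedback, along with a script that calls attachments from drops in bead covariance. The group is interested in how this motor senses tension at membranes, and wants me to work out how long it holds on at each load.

I cannot trust every ending, because feedback can let covariance jump briefly to unbound levels while myosin stays attached, chopping long lifetimes into pieces. Rejecting short events would not restore them. Before any filtering or measuring, I will bridge each gap that is both shorter than two covariance windows and without a return to baseline force on the steered bead. All other gaps stay. This behavior is known from cardiac myosin, so I will first look for covariance spikes with sustained load in our traces, and skip the bridging if there are none.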